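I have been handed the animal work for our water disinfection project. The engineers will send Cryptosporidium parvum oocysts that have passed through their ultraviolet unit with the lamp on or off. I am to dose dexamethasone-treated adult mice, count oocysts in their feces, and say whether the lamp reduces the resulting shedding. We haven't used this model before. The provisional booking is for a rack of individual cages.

I need to think first about the lamp-off mice, since the lamp can only show an effect if they shed well. Individual cages prevent cross-infection, but they can also weaken the infection. I could end up with nearly half my controls negative and the output down severalfold or much more. In fours, I would expect nearly all to shed.

So I'll rebook for four per cage throughout, in both arms. I can't assume pairs would work, since nobody knows why housing matters. I'll order one shipment, because gut microbiota differ between lots, and randomize whole cages to lamp-on or lamp-off material. Cagemates might infect each other, so my conclusion will concern shedding by cage, without claiming how many mice the original dose infected.

I still want individual records, as cagemates can have wildly different infections. I'll mark each mouse and, on every sampling day, give it about ten minutes in a clean beaker before returning it.

For numbers, I'll provisionally assume 90–95% of controls shed. The evidence is narrow and doesn't cover disinfection tests or very large inocula, so I need a pilot in fours to check shedding and variance. Then I'll multiply the independent-animal sample size by 1 + (m − 1)ρ. With m = 4, within-cage correlations of 0.1, 0.3 and 0.5 give factors of 1.3, 1.9 and 2.5. Any shortfall means more cages. If the facility insists on singles, I'll assume 55–60% shed and also check power at 40% with far lower counts.

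I'll average each mouse over time, keep the nonshedders, and analyze log(mean + 1) with a random cage effect. Before crediting the lamp, I'll confirm that controls reached the planned frequency and intensity, and check some samples, including negatives, by quantitative PCR. My report will describe the housing and any deaths or separations.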